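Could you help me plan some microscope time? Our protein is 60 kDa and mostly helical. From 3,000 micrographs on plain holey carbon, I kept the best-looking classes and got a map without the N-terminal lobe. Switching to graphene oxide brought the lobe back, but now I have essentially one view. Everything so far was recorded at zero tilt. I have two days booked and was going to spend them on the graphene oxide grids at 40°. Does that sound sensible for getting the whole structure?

Reopen the holey carbon data before deciding. Your best-looking classes represent the commonest particles, and a minority may retain the lobe while presenting the views you need. Tilting loses signal and has mixed results at this size.

Learn the lobe's appearance from your graphene oxide averages. Go back to all the original picks, drop the large lobeless classes, and classify what remains in 2D with more classes. Keep adjusting and repeating until nothing new and complete turns up. Save every class with clear helices and the lobe, even sparse ones, and trust that choice over 3D sorting. Experience with this is limited, so see what your sample yields.

If the orientations fill your gaps, combine both intact sets, remove duplicates and refine, checking that the lobe stays strong. Use the booking to top up untilted, ideally on holey gold in the thinnest ice containing particles. For example, needing 50,000 more at ten intact particles per micrograph would mean 5,000 micrographs.

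If no new views surface, try a small batch at 30–35° and confirm that it improves the map before spending both days.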